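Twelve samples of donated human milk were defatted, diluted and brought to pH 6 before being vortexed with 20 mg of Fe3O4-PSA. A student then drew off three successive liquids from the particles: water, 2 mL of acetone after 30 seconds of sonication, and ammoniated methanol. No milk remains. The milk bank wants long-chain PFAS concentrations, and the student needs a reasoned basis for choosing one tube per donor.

Let N be the bound amount, assuming water removes little. If acetone releases a proportion p, it contains pN, leaving at most (1 − p)N for ammoniated methanol. Choosing the final tube assumes that p is near zero, as on anion-exchange cartridges. Here solvent alone releases most long-chain PFAS, so p is probably nearer one. Dispatch the acetone in fluoropolymer-free containers. This split is inferred, so estimate p beforehand using spiked cow's milk: subtract the unspiked amount from the acetone result and divide by the spike loaded, adding labelled standards after elution.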